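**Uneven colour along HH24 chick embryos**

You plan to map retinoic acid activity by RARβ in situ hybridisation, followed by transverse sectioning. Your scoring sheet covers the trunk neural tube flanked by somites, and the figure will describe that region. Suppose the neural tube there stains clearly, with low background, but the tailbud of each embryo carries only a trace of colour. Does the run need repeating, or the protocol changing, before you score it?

**Diagnosis**

No change is needed. This is the expected RARβ pattern at HH24.

Weak tailbud colour causes trouble when someone uses it to judge retinoic acid (RA) signalling in the tailbud itself. In late chick embryos, that tissue has active signalling despite faint RARβ, and Crabp2 is the default probe for mapping it. Your scoring sheet, however, covers only the trunk neural tube between the somites. RARβ is a suitable readout there, and none of your conclusions rests on the tail.

**Procedure**

1. Confirm the stage of each embryo, and photograph it whole so that you can relate sections to their positions along the axis.
2. Mark the limits of the region to be scored, using the flanking somites as landmarks. Apply the same limits to every specimen.
3. Judge colour development by the trunk neural tube. Once it is clear against the background, stop the reaction as usual. There is no reason to wait for the tail to darken.
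4. Cut transverse sections through the marked region, keeping them in order.
5. Check that each section to be scored lies within your limits, and record where the neural tube is stained.
6. Assemble the records into a qualitative map. Describe the distribution of staining without translating its depth into RA concentration.
7. Name the scored region in the legend. If the figure includes a whole embryo, outline that region so that readers can see what the conclusion covers.

**Action**

The clear trunk signal shows that the probe works, and it comes from a tissue in which this gene is an appropriate reporter. Adding a Crabp2 series or culturing explants with receptor antagonists would spend embryos on a question that your figure does not ask. Keep this run and score the trunk neural tube with RARβ as planned.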